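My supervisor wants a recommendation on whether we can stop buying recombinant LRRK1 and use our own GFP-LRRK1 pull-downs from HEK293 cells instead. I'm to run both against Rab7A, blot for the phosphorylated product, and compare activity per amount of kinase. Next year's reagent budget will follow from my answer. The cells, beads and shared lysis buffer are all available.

Our shared buffer contains 1% Triton X-100, which would tilt this decision toward buying. GFP-LRRK1 prepared in it is less active than in CHAPS or digitonin, even though a similar amount lands on the beads. I'd see plenty of protein doing little and blame our homemade enzyme.

I'll lyse in 0.3% CHAPS instead and keep every wash free of Triton. That narrows the gap to recombinant protein, even if some remains. If the CHAPS preparation gives enough signal for our routine assays, I'll recommend making our own. Otherwise, we keep buying.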